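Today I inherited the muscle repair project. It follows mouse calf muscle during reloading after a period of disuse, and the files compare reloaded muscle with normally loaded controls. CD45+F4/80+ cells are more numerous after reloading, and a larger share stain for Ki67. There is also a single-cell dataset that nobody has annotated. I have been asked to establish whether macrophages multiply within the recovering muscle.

F4/80 is the only marker here that makes these leukocytes "macrophages", and monocyte-derived dendritic cells can express it too. In cold brown fat, dendritic cells appear to do most of the cycling while macrophages accumulate beside them. That rests on transcripts from one depot at one time, and macrophages do divide in other settings, so I must test muscle afresh.

My priority is a panel that separates the candidates. I will discard eosinophils and monocytes, call CD64+MerTK+ cells macrophages, and look for CD11c+MHCII+ dendritic cells in the leftover population. CD11b and CD209a will pick out the monocyte-derived subset. I cannot lean on MHCII by itself, since macrophages can express it.

While the antibodies are on order, I will annotate the sequencing data. My starting markers are Cd209a and Itgam for monocyte-derived dendritic cells, high Irf8 for type 1 dendritic cells, Folr2 and Mrc1 for resident macrophages, and Trem2 and Gpnmb for lipid-handling macrophages. Then I can see which cells combine Adgre1 with Birc5, Top2a and Mki67.

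From the new staining I need each subset's count per muscle, gate share w and cycling fraction p in both conditions. The pooled readout is P = Σ(w × p), so w × p / P tells me how much each supplies. A small, busy population could account for most of it.

I will then back-gate the Ki67+ cells and confirm with a two-hour EdU pulse. Days three to four are a starting guess that I should check against our time course. If labelling rises with dendritic cells excluded, I can say macrophages proliferate.

Isotypes would not settle this, as the binding is specific, and monocyte tracing would mark both populations. For now my slides will say "F4/80+ myeloid cells" for counts and cycling alike, and leave the cause of the expansion open.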